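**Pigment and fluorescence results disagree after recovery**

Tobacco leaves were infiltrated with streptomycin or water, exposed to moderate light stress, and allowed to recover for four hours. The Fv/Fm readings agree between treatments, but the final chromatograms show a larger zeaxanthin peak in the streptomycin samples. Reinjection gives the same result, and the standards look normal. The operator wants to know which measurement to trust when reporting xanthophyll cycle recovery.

**Likely cause:** Both measurements can be right. Streptomycin can reduce epoxidation in leaves that show no additional photoinhibition. Do not reject the pigment result because Fv/Fm agrees or because zeaxanthin epoxidase (ZEP) is nuclear-encoded. Neither excludes an indirect effect, which may arise when photosystem II repair stops.

**Remedy:** Judge the cycle from a pigment time course in each treatment. The first four steps matter most, because an endpoint cannot separate greater formation from slower removal.

1. Dark-adapt leaves and infiltrate for an hour with 3 mM streptomycin or water. Use the variance of your existing samples to plan for a difference of around ten percentage points in de-epoxidation.
2. Apply 1,000 µmol photons m⁻² s⁻¹ for 30 minutes at 20°C. Follow with four hours at 10–20 µmol photons m⁻² s⁻¹, as full ZEP activity requires light.
3. Take baseline, end-of-exposure and several recovery samples. Record Fv/Fm after five minutes in darkness, and freeze that very tissue for HPLC.
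4. Plot DEPS = 100 × (Z + 0.5A)/(V + A + Z), the de-epoxidation state, using zeaxanthin, antheraxanthin and violaxanthin amounts. Report reduced epoxidation if the maxima are alike but treated leaves decline more slowly.
5. Check delivery with eight hours at 2,000 µmol photons m⁻² s⁻¹ and 4°C. If treated leaves regain Fv/Fm during the next 16 hours, suspect incomplete uptake.
6. Follow epoxidation in thylakoids from preilluminated leaves, with and without added drug. Expect no inhibition if the action is indirect.
7. Immunoblot ZEP and D1 before blaming protein loss. Use whole-leaf extracts, since about half of ZEP can be stromal, and use PsbS and the large Rubisco subunit as references.

**Limits:** The mild-stress effect is small and not widely confirmed, so rely on your own controls. ZEP degradation is supported only for severe, cold stress. The repair explanation is tentative, and other translation inhibitors need their own checks.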